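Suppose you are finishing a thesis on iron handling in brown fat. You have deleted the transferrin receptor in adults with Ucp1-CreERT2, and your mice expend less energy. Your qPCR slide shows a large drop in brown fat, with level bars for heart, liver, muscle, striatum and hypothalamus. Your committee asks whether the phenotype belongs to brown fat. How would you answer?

Most of you would offer more organs. But would you ever pick the choroid plexus? This driver can recombine in a small fraction of its cells while all those bars stay level. Two pieces of brain cannot speak for the rest.

So look first, and choose your PCR samples afterward. Cross that same driver to Rosa26-tdTomato, keeping age, tamoxifen and room temperature as they were. Bring along mice without Cre for background, and carriers without tamoxifen for leak. Go through the organs under fluorescence, then section, leaving the plexus in the ventricles. Wherever you see red, test that site in your knockouts for the deleted receptor allele, because reporters can be easier to recombine.

Keep this in proportion. The line strongly favors brown fat, and the plexus evidence is slight, with no demonstrated physiological effect. Ask whether your gene works there in a way that could change energy expenditure. If so, confirm by local deletion or another driver. Either way, your thesis should name the choroid plexus and say whether you checked it.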